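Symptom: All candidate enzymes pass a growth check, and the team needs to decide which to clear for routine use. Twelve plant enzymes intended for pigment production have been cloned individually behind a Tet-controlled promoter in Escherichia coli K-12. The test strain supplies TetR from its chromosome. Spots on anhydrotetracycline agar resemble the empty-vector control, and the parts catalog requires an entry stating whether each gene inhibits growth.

Transform all twelve plasmids into a matched strain lacking TetR before clearing any. Inducer does not necessarily free the promoter completely, so an enzyme can look harmless simply because too little was made. Extra inducer or weaker repressor expression may still leave that gap.

Use equal DNA amounts and one competent-cell batch, with empty-vector, known-inhibitor and no-DNA controls. Confirm that the same preparations transform the uninduced TetR strain normally. Count colonies on selective dilution plates, then divide each construct's yield per microgram by empty vector's in that host. Repeat independently.

Treat ratios below about 0.01 as inhibitory, even when induced spots looked fine. This starting cutoff comes from limited mycobacterial evidence, so calibrate it for E. coli with your controls and replicates.

Clear a gene only if it also transforms and grows normally without TetR, and sequencing of those transformants shows an intact promoter and insert. Clearance covers only the expression achieved. This procedure does not apply directly if the plasmid encodes its own repressor or the promoter needs an activator.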